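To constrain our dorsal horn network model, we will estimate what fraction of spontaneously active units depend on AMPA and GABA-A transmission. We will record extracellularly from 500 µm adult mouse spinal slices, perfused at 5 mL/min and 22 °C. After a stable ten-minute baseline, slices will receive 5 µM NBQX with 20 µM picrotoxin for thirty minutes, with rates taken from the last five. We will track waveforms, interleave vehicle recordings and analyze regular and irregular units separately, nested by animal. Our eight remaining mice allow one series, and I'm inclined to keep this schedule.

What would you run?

The main question is whether thirty minutes lets the antagonists reach units deep in a thick, cool slice. Taking an effective diffusion coefficient of roughly 150 µm² per second, the centre equilibrates with a time constant of about three minutes if both faces are perfused. With only the upper face exposed, the figure at the bottom is nearer eleven minutes. Exchange of a typical chamber at 5 mL/min adds a minute or so. Even the less favourable geometry should therefore give over 80% of bath concentration when the measurement window opens, although tissue binding could slow this somewhat.

That leaves NBQX comfortably above the submicromolar concentrations at which it acts. Picrotoxin has less margin, and some residual GABA-A current is possible, but 20 µM should produce substantial block over this exposure. Raising it would increasingly affect glycine receptors, a real cost in the dorsal horn. A longer application would add little drug at depth while allowing more rundown.

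Drift and lost units could masquerade as silencing, but waveform tracking and interleaved vehicle recordings address both. Five minutes yields about 300 spikes from a 1 Hz unit and thirty at 0.1 Hz, enough to recognize silencing, though modest changes in slow, irregular units will be uncertain. Nesting by animal keeps the precision honest, and splitting eight mice among additional drug conditions would weaken it. Because excitation and inhibition are blocked together, the result constrains the model's response to their joint removal at 22 °C. Persisting units could still be driven by NMDA or other receptors.

I would run the schedule as written, with the ten-minute baseline, thirty minutes of both antagonists and rates from the last five.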